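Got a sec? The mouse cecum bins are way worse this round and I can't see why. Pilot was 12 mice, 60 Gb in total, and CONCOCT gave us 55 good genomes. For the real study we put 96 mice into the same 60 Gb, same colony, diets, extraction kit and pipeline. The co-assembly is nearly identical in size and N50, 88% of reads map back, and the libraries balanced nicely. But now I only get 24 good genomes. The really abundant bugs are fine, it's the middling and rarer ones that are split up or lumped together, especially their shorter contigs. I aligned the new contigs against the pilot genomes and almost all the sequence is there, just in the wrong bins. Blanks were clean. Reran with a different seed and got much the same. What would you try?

The reads are probably spread too thin for CONCOCT. Each mouse now has about 0.6 Gb rather than 5, so the assembly holds up, but short contigs from rarer bugs get only a few reads per sample. CONCOCT logs coverage after adding pseudocounts, so near zero it clusters on noise.

I'd rebin with MetaGen, which models raw counts, keeping all 96 mice separate and contigs over 1 kb.

This penalty doesn't show up everywhere, so check it: merge the BAMs into about 12 groups of similar mice, by cage within diet or by community profile, since random pooling flattens the differences that binning needs. Regenerate the coverage table and rerun CONCOCT on the same assembly. A rebound toward 55 genomes would support it.

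Also map the pilot reads to the new contigs for 12 more deep columns. If it still lags, raise the contig cutoff to 2.5 kb, add MetaBAT2, and dereplicate with your pilot genomes using dRep. Then map all 96 mice individually for abundances, which whole genomes give far more reliably.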